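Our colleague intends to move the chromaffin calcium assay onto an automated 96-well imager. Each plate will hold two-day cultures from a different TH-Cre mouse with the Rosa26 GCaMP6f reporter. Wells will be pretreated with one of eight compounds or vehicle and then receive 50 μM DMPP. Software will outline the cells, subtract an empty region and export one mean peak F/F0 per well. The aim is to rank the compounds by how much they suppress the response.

The well average needs changing. In short-term mouse chromaffin cultures, TH-Cre labels patchily, sometimes reaching only about a tenth of the cells. Barely fluorescent cells give DMPP-evoked ratios seven- to eightfold below those of bright cells, with nearly the same time course. If a third of a well's measured cells were dim, its mean would be nearly 30% below that of an all-bright well, without any drug. Expect automation to hide that mixture.

The most useful change is to prepare the plates from Sox10-Cre mice (Jax 25807) with the same reporter. Essentially all chromaffin cells are then labeled, and responses are consistently around fifteen times baseline. Immunostaining for GFP and tyrosine hydroxylase will confirm coverage and identity.

For any plates that must come from TH-Cre mice, proceed as follows.

1. Fix illumination, exposure and gain, and export individual cell traces.
2. Image before pretreatment, and sort cells into high and low basal fluorescence groups. Sorting early keeps a compound's effect on baseline from changing the groups.
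3. Report counts, peak F/F0, time to peak and half-width for each group. Ordinary ratios remain reasonable for the bright cells.
4. If a ranking hinges on dim cells, record both groups' DMPP responses in one well, then saturate the indicator with ionomycin and high calcium.
5. Subtract the signal of reporter-negative cells from every value, since an empty region leaves cellular autofluorescence uncorrected. Divide each corrected DMPP peak by that cell's corrected maximum.

A much lower maximum in dim cells, with DMPP reaching a similar fraction of it, points to weak expression. That explanation is plausible but unproven, as these cells might have lower resting calcium and a smaller rise.

Run the screen on Sox10-Cre cultures, and rank compounds on any interim TH-Cre plates using the bright group.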